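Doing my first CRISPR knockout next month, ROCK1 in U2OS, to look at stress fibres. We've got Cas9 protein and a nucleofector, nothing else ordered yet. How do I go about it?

I'd nucleofect Cas9 with three synthetic guides together and examine the pool first, since editing is often efficient enough to skip cloning.

- Order three chemically modified sgRNAs within about 150 bp in an early shared coding exon, checked against ROCK2. Add an AAVS1 control guide, primers for a roughly 500 bp amplicon, a nucleofection kit, a knockout-validated ROCK1 antibody and fluorescent phalloidin.
- Mix 40 pmol Cas9 with 100 pmol total sgRNA for 10 to 15 minutes at room temperature.
- Nucleofect 200,000 subconfluent cells in 20 µl. On a Lonza 4D, start with SE solution and CM-104, and include a GFP well to check delivery.
- At day 3, PCR and Sanger sequence the locus, then analyse with ICE, aiming for over 80% knockout. Blot around day 7.
- If much protein remains, repeat the nucleofection or seed 0.5 cells per well. Cloning adds four to six weeks, and you'll want two or three clones.

For imaging, plate at matched, subconfluent density on fibronectin-coated glass, fix in warm 4% formaldehyde for 10 minutes, permeabilise and stain.

Expect a potentially subtle phenotype, because ROCK2 covers much of ROCK1's job. Order ROCK2 siRNA now, and use 10 µM Y-27632 for 30 to 60 minutes to see what inhibiting both looks like.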